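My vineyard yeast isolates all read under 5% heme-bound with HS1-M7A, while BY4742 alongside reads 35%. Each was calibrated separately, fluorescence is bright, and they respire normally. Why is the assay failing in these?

The assay is probably working. BY4742, like other S288C derivatives, has a defective HAP1 allele that raises labile heme. Your isolates most likely have functional Hap1, which keeps that pool low enough to leave M7A nearly empty, apparently in part by inducing catalase to remove the peroxide that mobilizes heme. Respiration depends on tightly bound heme, so it can remain normal.

Wild strains may vary, so I would check in this order:

1. Check HAP1 for the S288C transposon insertion by PCR or sequence. Run the original high-affinity HS1 in two isolates, BY4742 and ideally W303 (functional Hap1), using the same medium and growth phase. Substantial HS1 occupancy alongside nearly empty M7A supports a small pool below M7A's useful range.
2. Verify the heme-free endpoint. If you use succinylacetone, wild strains may be less sensitive, and incomplete depletion makes occupancy read too low. Compare 0.5 mM with 1 and 2 mM, and recalculate if the green/red ratio keeps rising. The nonbinding M7A/H102A sensor provides an independent check. Incomplete saturation would inflate occupancy, so it cannot explain your result.
3. Try raising heme with about 200 µg/mL ALA for several hours. Increased occupancy shows that M7A responds in living cells, although no change is inconclusive.

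If the endpoints hold, report the isolates as below M7A's quantifiable range and compare them using HS1, provided it is not saturated. Keep M7A for substantial increases. Measure total heme separately, since cells with functional Hap1 can contain more heme overall despite having less available.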